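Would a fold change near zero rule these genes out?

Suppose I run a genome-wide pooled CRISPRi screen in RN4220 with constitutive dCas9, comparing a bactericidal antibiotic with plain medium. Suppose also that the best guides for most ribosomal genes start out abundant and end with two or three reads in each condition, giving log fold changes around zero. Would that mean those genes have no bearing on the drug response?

Best answer: No. Those counts are too low to show a difference. Look at the template-strand guides, which persist as partial knockdowns and, for many ribosomal genes in this strain, improve relative fitness under several bactericidal antibiotics.

Where coding-strand guides end below 10 reads in both conditions, score template-strand guides separately, comparing their normalized log2(drug/untreated) with that of intergenic guides. A flat score remains inconclusive, since repression may be too weak. A rise could reflect protection or fewer doublings under drug, so follow it with colony counts on guide-carrying and non-targeting strains, treated and untreated.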